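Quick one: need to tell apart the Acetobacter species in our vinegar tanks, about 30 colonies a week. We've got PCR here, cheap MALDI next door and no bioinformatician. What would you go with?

I'd use the MALDI next door, backed by a small custom library of your own isolates identified by Sanger sequencing. It suits 30 colonies a week and needs no bioinformatics, but standard libraries cover vinegar bacteria unevenly, so first ask which species they have and whether they will add entries.

1. Grow colonies consistently, for example on glucose, yeast extract and calcium carbonate agar at 28 to 30 degrees for two to four days. Plate tank samples on RAE agar too, which contains acetic acid and ethanol, because many vinegar strains need them.
2. Spot each colony in duplicate with 1 microlitre of 70% formic acid, dry, and add 1 microlitre of HCCA matrix. Avoid picking up chalk, and use a full ethanol, formic acid and acetonitrile extraction for poor spectra.
3. Have the facility cluster the first month's spectra, and freeze two or three isolates per cluster in 20% glycerol. Include clusters that already score well, since a species missing from the library can share enough peaks with a close relative to pass as it.
4. Amplify and sequence dnaK, groEL and rpoB from those representatives with published primers, then compare them with type strains using BLAST. The 16S gene alone cannot reliably separate close pairs such as A. pasteurianus and A. pomorum.
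5. Add the confirmed isolates to the library, with about 20 good spectra each from full extracts. False matches vary by genus and library and may not affect yours, so check that your closest species separate, using confirmed isolates you haven't added. If they do, on a Bruker, accept scores of 2.0 or more with a gap of about 0.2 to the next species, and sequence one of those genes for anything ambiguous or clustering apart.

If they won't add entries, use MALDI to group the colonies and sequence one per group. If you really want to know whether the same strain persists in a tank, rep-PCR fingerprinting is better and needs only your cycler and a gel.

Expect Komagataeibacter as well, especially above about 6% acidity. It often dominates submerged fermentations yet grows poorly on plates, so your colonies may not represent what is making the vinegar.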